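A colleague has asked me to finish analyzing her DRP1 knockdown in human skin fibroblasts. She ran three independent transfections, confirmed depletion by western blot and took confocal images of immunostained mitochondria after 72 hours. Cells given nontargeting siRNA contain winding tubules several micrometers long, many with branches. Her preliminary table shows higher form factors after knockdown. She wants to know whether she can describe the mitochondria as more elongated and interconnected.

A rushed report could mistake fragmentation for elongation if the control mitochondria were round dots. Such objects start near the lowest possible form factor, so the buds and constrictions of division can increase it. In that situation I would need independently measured sizes, ideally from electron microscopy, to establish which way things had gone.

Her controls, though, are winding tubules several micrometers long. Breaking those up would generally reduce the score. The usual interpretation is appropriate, and I can work with the images she already has.

1. I will code the filenames to hide the treatments and confirm that pixel size and acquisition settings match.
2. I will outline individual cells, leaving out any that are mitotic, out of focus or cut off by the image edge.
3. I will apply one background subtraction and thresholding procedure throughout, then compare masks with raw images. Crowded regions beside the nucleus that cannot be resolved will be excluded by the same rule in both groups.
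4. For each object, I will compute form factor as perimeter²/(4π × area) and aspect ratio as major axis divided by minor axis. I will also skeletonize the masks and count branch points per object, since she wants to mention connectivity.
5. I will summarize objects by cell and cells by transfection. That gives me three independent pairs, however many mitochondria were outlined.
6. After decoding the files, I will plot those pairs, estimate the average difference with a confidence interval and choose images typical of each group.

If the increase remains and the images show longer, more branched tubules, she can write that DRP1 depletion produced more elongated, interconnected mitochondria. I will keep that sentence about structure. To say how often the mitochondria divide or fuse, she would have to follow them in living cells.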